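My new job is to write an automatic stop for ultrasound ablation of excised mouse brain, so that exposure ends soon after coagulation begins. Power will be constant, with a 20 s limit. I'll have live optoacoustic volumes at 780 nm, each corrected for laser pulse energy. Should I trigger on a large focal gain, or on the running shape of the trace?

Laser fluctuations would be most people's concern, but the pulse correction covers those.

What bothers me is controlling a process through a reading that the process may undermine. If passing the target makes the reading retreat, a controller waiting for a higher value just keeps going.

My reading rises with heat, but can drop once brain coagulates, probably as scattering cuts off light to the core. A gain trigger might never fire, leaving an oversized lesion whose centre looks undertreated.

I'll use shape, and trigger when the rise is interrupted. I'll normalise to 10 s of baseline and average in 0.5 mm ellipsoidal shells around the focus. The innermost must first climb above noise, then show a sustained fall with the power on. That marks only probable onset, and other labs have had mixed results, so before enabling the stop I'll record full exposures and check that downturns go with lesions on histology.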